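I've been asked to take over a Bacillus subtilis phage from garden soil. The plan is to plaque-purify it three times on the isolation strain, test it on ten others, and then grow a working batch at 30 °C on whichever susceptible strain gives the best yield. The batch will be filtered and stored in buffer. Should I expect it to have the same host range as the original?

My first thought is yes, but I would be carrying a property from one preparation to another across a selective step. That relies on the contents being uniform. Any mixed population can change when grown somewhere that suits only some of its members, and it loses whatever the others contributed.

If the original holds two phages and the new host supports just one, the batch could lose every host unique to the other. I might blame adaptation or host modification of the phage DNA, both real possibilities, when I had simply left a phage behind. So I can't promise the same list.

The point to hold on to is that three rounds of plaque purification can leave two unrelated phages together. The first host range belongs to the first stock until I check it by other means. I'll reserve some for sequencing, assemble de novo, and read through every well-covered contig. I'll also measure plenty of intact particles in the electron microscope. Given two genomes and two distinctly different tail lengths, I can tentatively pair them by comparing the tape measure gene ratio with the tail ratio. Genome-specific PCR on plaques from each host, against uninfected lawn, should show which phage grows where. Only then will I choose the production strain, and I'll verify and retest the batch.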